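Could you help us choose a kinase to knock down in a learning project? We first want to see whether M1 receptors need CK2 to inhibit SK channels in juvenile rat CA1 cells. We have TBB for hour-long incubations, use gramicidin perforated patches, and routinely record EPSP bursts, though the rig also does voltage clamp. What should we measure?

Most people would fear washing out the signalling pathway, but your perforated patches take care of that. I'd think instead about how many processes lie between the drug and the readout. When an inhibitor touches two of them, the whole change gets attributed to the one you had in mind. Capsaicin, used to silence sensory nerves around blood vessels, can also suppress the lining's nitric oxide, exaggerating the nerves' role in dilation.

Your equivalent is EPSP decay. CK2 inhibitors can slow it even with SK blocked, possibly through NMDA receptors. TBB may therefore seem to abolish the agonist's effect while SK current is inhibited as usual. Normalizing to the incubated baseline would hide this, and you could knock down the wrong kinase.

Not every lab sees it, so check by washing TBB on after apamin for 20–30 minutes. Base your choice on SK current itself. In 1 μM TTX and 10 μM XE-991, step from −50 to +10 mV for 100 ms. Measure the tail at baseline, in agonist and in 100 nM apamin, subtracting the last from the others. Compare vehicle, 10 μM TBB and the PKC inhibitor Go6976 (200 nM), and pursue the kinase whose inhibition preserves the current.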